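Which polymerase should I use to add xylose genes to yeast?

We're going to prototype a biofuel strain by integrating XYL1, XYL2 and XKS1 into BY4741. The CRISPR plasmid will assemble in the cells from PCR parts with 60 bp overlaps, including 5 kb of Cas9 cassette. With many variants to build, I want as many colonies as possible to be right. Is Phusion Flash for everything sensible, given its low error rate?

Keep it for the donors, but use PrimeSTAR GXL for the plasmid parts. Despite its lower fidelity, expect about 1.5 times the edited fraction. Unedited colonies mostly reflect missing plasmid parts rather than mutations, and Phusion-made Cas9 assembles poorly.

To check a part, purify, dilute and re-amplify it with roughly 20-nucleotide primers matching its very ends. Tailed primers would work even without the overlaps. Include an assembled plasmid, which must amplify, and a blank, which must not. If any Phusion part fails, remake the plasmid set with GXL and retest.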